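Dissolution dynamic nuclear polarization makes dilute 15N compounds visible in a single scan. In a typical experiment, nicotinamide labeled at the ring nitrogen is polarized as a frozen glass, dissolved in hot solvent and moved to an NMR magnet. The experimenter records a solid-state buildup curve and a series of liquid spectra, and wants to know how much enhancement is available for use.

Each spectrum arises from whatever polarization outlasts the journey through low field, a fraction exp(−t/T1) after time t. In neutral solution, that T1 is only a few seconds, and D2O offers no cure. Dissolve instead in ordinary water with enough NaOH to leave the sample at pH 12–13. Neither a protective additive nor a carrying magnet is then required. Relaxation continues to slow far above the ring pKa of 3.35, while heavy water can worsen lifetime and polarization in base. Laboratories disagree, so measure survival against pH on your own equipment.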